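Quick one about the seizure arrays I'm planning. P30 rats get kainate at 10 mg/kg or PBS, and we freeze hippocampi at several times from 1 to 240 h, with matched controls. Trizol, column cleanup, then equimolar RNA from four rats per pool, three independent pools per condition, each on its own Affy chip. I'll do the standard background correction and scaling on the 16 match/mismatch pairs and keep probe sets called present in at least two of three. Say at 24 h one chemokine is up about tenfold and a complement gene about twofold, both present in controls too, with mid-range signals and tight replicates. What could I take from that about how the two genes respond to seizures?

The main question is whether pooling or hybridization could distort the fold changes enough to reverse their order. Equimolar pooling roughly averages the four rats, so one strong responder can lift a pool, but that is unlikely to happen equally in three independent pools. Arrays do compress ratios, mostly near background or saturation. Your genes are present in controls and have mid-range signals, and constant differences in probe affinity largely cancel within each gene's ratio. Erasing the gap would take a fivefold differential distortion, which is implausible here.

Whole hippocampus also changes in composition after kainate, as glia react and leukocytes arrive. That affects which cells account for the increase, but the tissue-level increase remains real.

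You can conclude that both transcripts rise after kainate seizures and that, at 24 h, the chemokine is induced considerably more strongly relative to its own baseline. Treat tenfold and twofold as approximate. They don't tell you which transcript or protein is more abundant, or which gene has the larger response overall. Complement may well peak days later, which your remaining time points should show.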